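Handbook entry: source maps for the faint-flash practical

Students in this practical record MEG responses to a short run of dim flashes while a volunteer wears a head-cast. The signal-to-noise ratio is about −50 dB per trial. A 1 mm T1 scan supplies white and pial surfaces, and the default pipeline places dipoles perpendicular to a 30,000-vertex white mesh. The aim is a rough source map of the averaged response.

Orientation deserves extra work when responses are clean enough to expose errors of about 15°. In that case, vectors joining paired white and pial vertices, about 25° from the normals, tend to improve fit, whereas finer normals, about 10° away, do not. At −50 dB per trial, noise hides even large orientation differences, so use the defaults.

1. Confirm the noise level after artifact rejection, because this decision depends on it.
2. Check segmentation and co-registration, since gross errors can misplace any map.
3. Keep the decimated white normals and compute the lead fields once, because these data cannot separate the alternatives.
4. Average all usable trials and invert, since reducing noise helps most here.
5. Report only broad regions, and only if activity exceeds baseline, because noisy peaks are unstable.
6. Revisit the choice if recordings improve, as the noise limit is only loosely established. Simulate patches at the new level, rotate dipoles in 7° steps, and find where free energy drops by 3. Try white-to-pial vectors if that happens below about 25°.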